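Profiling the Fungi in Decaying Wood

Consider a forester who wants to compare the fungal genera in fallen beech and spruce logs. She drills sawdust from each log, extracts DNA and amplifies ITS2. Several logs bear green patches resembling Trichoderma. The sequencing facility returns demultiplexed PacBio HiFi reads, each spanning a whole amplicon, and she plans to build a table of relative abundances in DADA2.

Use the standard PacBio workflow, keeping each amplicon whole. Remove primers, orient the reads, filter on expected errors without fixed-length truncation, and learn errors with PacBioErrfun. Then denoise, remove chimeras and assign taxonomy.

Paired Illumina reads would call for sliding-window trimming before filtering, because their quality can plunge midway in genera such as Trichoderma, causing those taxa to fail filtering or merging. A HiFi read, however, is a consensus of repeated passes around one molecule. It has no comparable failing tail and no mate to merge with, so the forester needs no extra trimming.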